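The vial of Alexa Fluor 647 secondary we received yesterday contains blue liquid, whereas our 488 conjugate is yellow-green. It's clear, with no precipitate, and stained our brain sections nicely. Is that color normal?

Yes, that is normal. Alexa Fluor 647 absorbs orange and red light, so its solutions look blue, while Alexa Fluor 488 absorbs blue light and looks yellow-green. With a clear solution and good staining, you can carry on at the same dilution. Store it in the dark as the datasheet directs, and avoid repeated freezing and thawing.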